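A settling assay is supposed to tell you whether a surface protein makes bacteria cohere. You stand a tube on the bench and wait. But the cells must also collide and assemble into heavy clumps, so a protein that holds only closely packed cells together escapes notice.

In electron microscopy, a diffraction line is supposed to tell you how thickly motor proteins coat a microtubule. That line needs the motors to sit in regular register. A mutant that binds abundantly but sways about gives a weak line and looks sparse.

Each measurement has a second condition built in, and failing it resembles having no activity.

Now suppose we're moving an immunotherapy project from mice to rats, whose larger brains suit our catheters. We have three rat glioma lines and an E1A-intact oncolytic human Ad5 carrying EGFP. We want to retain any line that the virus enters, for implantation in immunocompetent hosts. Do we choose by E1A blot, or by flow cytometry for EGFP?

The second condition here belongs to the cytometer. As cohesion needn't produce clumps, nor binding order, entry needn't produce detectable reporter. If rat cells interrupt the infection early, we will reject lines that meet our requirement.

For rats, that is a suspicion. It rests on a mouse melanoma line, which shows no EGFP, hexon or killing at very high doses, yet expresses E1A, raises MHC I and CD80, and responds in vivo.

The blot should settle whether our lines admit the virus, so choose it. Start with 0, 10, 100 and 1,000 PFU per cell, harvesting at 24 and 48 hours. Add permissive human cells to prove the assay works, and an immediately washed sample to measure carryover. Retain any line with newly expressed E1A, however dark it stays.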